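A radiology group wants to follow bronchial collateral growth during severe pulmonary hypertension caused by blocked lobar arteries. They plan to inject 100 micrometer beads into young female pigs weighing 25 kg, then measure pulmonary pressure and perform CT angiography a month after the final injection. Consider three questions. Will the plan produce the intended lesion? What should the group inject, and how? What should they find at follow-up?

1. The beads are far narrower than lobar arteries, so they will lodge peripherally and leave those arteries open.

2. They should use only size 0 silk in 15 cm strands, which form persistent proximal plugs. Each session takes 15–30, flushed singly with saline, with pressure and cardiac output limiting the dose. Three weekly sessions cover left, right and left, sparing the right cranial lobe.

3. Four weeks later, they should find central plugs and a mean pressure near 50 mmHg. The scant evidence concerns males, so females need a pilot.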